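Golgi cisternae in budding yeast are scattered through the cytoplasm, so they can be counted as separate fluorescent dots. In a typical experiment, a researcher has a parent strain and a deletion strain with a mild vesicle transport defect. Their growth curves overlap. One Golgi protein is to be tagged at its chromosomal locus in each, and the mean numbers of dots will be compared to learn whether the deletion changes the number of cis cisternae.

Tag a protein outside the impaired pathway, preferably one already tagged successfully in the mutant. The reason follows from what a dot requires.

Let a cell have N cis cisternae and T marker molecules, of which a fraction f resides in those cisternae. Mean dot brightness is proportional to fT/N. If p is the probability that a cisterna exceeds the detection threshold, the expected count is C = Np. Hence:

C(mutant)/C(parent) = [N(mutant)/N(parent)] × [p(mutant)/p(parent)].

Counts give the true ratio only when p is equal in both strains. The customary markers, Anp1 and Mnn9, rely on retrograde transport, so faulty recycling can lower fT, and thus p, while N stays constant. Shrinking the tag cannot repair that.

Measuring C also requires a living strain. A bulky tag probably weakens these wall-building enzymes, which a compromised mutant may not tolerate despite growing normally. That explanation rests on failed construction in ecm9Δ, and tetrads from a tagged heterozygous diploid would test it.

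For ecm9Δ, begin with Yol107w-3×EGFP. Check its overlap with Anp1 in the parent, and compare total and punctate fluorescence between strains before trusting C.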